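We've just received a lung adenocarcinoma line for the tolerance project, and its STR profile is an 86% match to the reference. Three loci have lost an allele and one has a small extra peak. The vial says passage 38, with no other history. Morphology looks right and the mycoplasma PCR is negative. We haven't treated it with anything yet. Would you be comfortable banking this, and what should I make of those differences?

Yes, I'd bank a small provisional stock now, but resolve the extra peak before starting tolerance experiments. An 86% match clears the usual 80% threshold, and allele loss is common in cultured cancer lines through loss of heterozygosity.

The extra peak is most likely stutter, especially if it sits one repeat below a main allele, or a variant in a subclone. Low-level contamination with another human line is less likely, since that usually adds peaks at several loci. It matters here, though, because drug could select a resistant contaminant that you'd mistake for persisters.

Ask the facility to review the electropherogram, and search the profile in Cellosaurus with CLASTR to check that your line is the best match. Then repeat the STR on fresh DNA after about five passages, ideally alongside survivors from a trial drug treatment. If the peak disappears or stays small and isolated, go ahead. If it grows and other new alleles appear, replace the line from a repository. I'd also buy fresh if you need close comparison with published work, given the missing history.

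Confirm the expected driver mutation and drug sensitivity, then freeze 10 to 20 master vials and keep experiments within about ten passages of thawing. Save an untreated pellet as the reference for any resistant derivatives.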